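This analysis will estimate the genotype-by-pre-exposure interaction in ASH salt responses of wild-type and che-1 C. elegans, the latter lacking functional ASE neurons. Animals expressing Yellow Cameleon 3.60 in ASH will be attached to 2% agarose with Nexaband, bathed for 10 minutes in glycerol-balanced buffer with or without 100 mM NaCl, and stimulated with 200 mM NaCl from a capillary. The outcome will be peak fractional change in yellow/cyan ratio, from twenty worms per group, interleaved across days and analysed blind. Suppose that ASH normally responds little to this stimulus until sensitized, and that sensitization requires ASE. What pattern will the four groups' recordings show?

Let's start with what ASH experiences. The 200 mM NaCl contributes roughly 400 mOsm, and the pre-exposure salt roughly 200, which glycerol matches in the control bath. Pre-exposed worms get a smaller salt step, 100 versus 200 mM, but that works against an apparent sensitization and applies to both genotypes. Ten minutes of conditioning also greatly exceeds the seconds needed for delivery and the calcium rise, and the indicator, starting from resting calcium, should have ample range to separate weak from strong responses.

Could the glued, pre-exposed mutants simply have unresponsive ASH neurons? We would need most of those twenty worms to fail while identically mounted wild types remained healthy. Since che-1 specifies ASE identity rather than ASH function, and gluing is shared across interleaved groups, that is unlikely. A final strong stimulus, such as 500 mM NaCl, would confirm responsiveness cheaply.

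So we expect one responsive group and three nearly flat ones. Pre-exposed wild types should show a clear, transient rise in yellow/cyan ratio, perhaps tens of percent as a rough estimate. Naive wild types and both che-1 groups should show little change. The pre-exposure effect is therefore positive in wild type and near zero in che-1, giving the expected interaction.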